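Fura-2 imaging is meant to track calcium in cells, using the ratio of two fluorescence signals to cancel differences in the amount of dye. Yet the signals can fade unequally, so the ratio wanders even while calcium stays constant.

Urine results are often divided by osmolality, a measure of how concentrated the sample is. If drinking cuts osmolality to a quarter, a constant background signal seems to quadruple. Both corrections fail because the two quantities don't change in step as assumed.

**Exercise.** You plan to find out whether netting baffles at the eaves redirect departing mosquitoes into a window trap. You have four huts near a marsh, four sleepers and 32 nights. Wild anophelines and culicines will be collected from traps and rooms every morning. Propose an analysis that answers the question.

**Solution.** The obvious index, the trap's share, combines two quantities that the treatment may affect unequally, so its movement cannot tell you which one changed. The room count corresponds to the faster-fading signal or the falling osmolality. If baffles lower it, perhaps by deterring entry, the share rises and mimics redirection, even with a smaller trap catch.

This isn't seen everywhere, so check the counts before naming a mechanism. Tabulate trap, room and total per hut-night, separately for anophelines and culicines. Estimate baffled-to-open ratios with confidence intervals, accounting for hut, sleeper and date. The pooled share's odds ratio is the trap ratio divided by the room ratio, so a trap ratio of 1 and a room ratio of 0.5 double the odds with no added capture. Call redirection plausible only when the trap count rises and the total is at least maintained.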